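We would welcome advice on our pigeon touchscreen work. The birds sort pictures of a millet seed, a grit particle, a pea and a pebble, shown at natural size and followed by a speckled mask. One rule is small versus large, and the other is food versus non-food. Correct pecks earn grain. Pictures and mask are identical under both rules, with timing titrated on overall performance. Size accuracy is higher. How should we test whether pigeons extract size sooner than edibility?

Both small objects resemble the speckles in your mask. If they vanish more often, you are rewarding birds for pecking "small" whenever they see nothing. That habit cannot help with edibility, so identical pictures can produce a size advantage without faster processing.

Train a present/absent response, with half the trials blank. Interleave the four pictures over delays spanning chance to ceiling, jittering the mask. Compute d′ = z(hits) − z(false alarms) from the response rates for each bird, picture and delay, sharing the blanks, and bootstrap the uncertainty.

Then equalise detection at intermediate delays by changing individual contrasts or the speckle size, and retest. If small and large objects are seen with probabilities a and b, always guessing "small" adds (b − a)/4. A mismatch of 0.2 is therefore worth five percentage points, so get this gain well below your expected effect.

Hold each picture's settings fixed across rules, at shared delays off floor and ceiling. The guessing account has only slim human evidence, so verify it through your birds' picture-by-picture errors and continued detection blocks.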